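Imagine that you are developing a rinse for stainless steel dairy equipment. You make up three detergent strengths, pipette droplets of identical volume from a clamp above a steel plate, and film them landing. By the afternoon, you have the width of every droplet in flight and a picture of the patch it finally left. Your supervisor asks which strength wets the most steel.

Most of you would divide patch width by width in flight. But pipetted detergent can trap bubbles, and stronger mixtures may do so more often. Air swells your denominator, so the best rinse could come last. Instead, measure the settled patch areas at one fixed time and rank those. If you want a ratio, divide √(4A/π), where A is area, by (6V/π)^(1/3), where V is liquid volume. The evidence for these bubbles is narrow and comes from work on leaves, so look for them in your own frames.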